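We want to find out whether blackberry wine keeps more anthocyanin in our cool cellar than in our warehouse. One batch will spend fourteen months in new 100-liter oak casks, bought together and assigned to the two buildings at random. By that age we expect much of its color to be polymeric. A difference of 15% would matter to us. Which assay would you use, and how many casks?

The obvious concern, that one building might systematically get the better casks, is dealt with by your random assignment.

More troublesome is that you want to measure a dwindling component in the presence of its accumulating products. Any method that finds it as the whole minus the rest becomes less stable as the rest approaches the whole. For illustration, 100 minus 80 is 20, but raise the 80 by just 5% and the answer falls by a fifth.

Sulfite bleaching would put you in that position, with total pigment color as the whole and scaled sulfite-resistant color as the rest. A real benefit of the cellar could vanish into the spread among casks, and you would conclude that storage makes no difference.

In red grape wine after a year in matched new barrels, that assay can give a coefficient of variation (CV) of 30–50%, tenfold that of color intensity, probably because of the subtraction. For blackberries this is only a suspicion, so check before buying casks. Obtain separate samples from several casks of similarly aged blackberry wine, and test each in triplicate by sulfite bleaching and by HPLC or the pH-differential method. These alternatives can give 3–10% in other grape wines, though the evidence is sparse and the reason unknown.

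Take the CV of whichever assay proves steadier, and allow 2 × (2.8 × CV/15)² casks per building for 80% power at 5% significance. That means nearly a hundred in each at 37%, but about eight at 10%.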